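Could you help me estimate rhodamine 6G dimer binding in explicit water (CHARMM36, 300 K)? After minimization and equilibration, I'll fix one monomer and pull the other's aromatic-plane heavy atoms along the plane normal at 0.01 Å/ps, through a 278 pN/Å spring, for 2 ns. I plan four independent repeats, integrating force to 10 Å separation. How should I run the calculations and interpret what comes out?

Run the pulls as planned, and report the mean work to 10 Å, with its standard error, as an approximate dimer binding strength. Expect roughly a few tens of kJ/mol.

Start each repeat from a separately equilibrated stacked configuration with fresh velocities, neutralize the two cations, and use a box large enough to keep the separated molecules away from their periodic images. The spring's anchor travels 20 Å in 2 ns, comfortably past your endpoint. Record force and position frequently, and integrate the force along the pulling direction. You should see the force rise, peak as the stack opens, and fall to a noisy baseline while the accumulated work levels off.

Could the pull distort the molecule and add strain to that work? Forces of roughly a few hundred piconewtons, shared among more than a dozen ring atoms, amount to only tens of piconewtons per atom. Covalent bonds have stiffnesses of tens of thousands of pN/Å, and even the softer bending of the fused rings will be comparable to normal thermal flexing. The molecule relaxes within picoseconds, during which the anchor moves only hundredths of an ångström, and any elastic energy is returned as the load falls. Deformation will therefore contribute negligibly, and your spring and speed are suitable.

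Because finite-speed pulling includes some solvent friction, the mean work will lie somewhat above the reversible separation free energy along this path. Plot all four work curves alongside the mean to show their reproducibility.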